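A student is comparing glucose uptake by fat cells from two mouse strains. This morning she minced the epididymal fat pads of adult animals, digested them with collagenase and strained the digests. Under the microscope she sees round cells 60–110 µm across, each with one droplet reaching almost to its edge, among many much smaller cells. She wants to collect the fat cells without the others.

Where a cell ends up follows from what it contains. Lipid has a density of about 0.91 g/mL and the rest of the cell about 1.06 g/mL. Weighting these by volume gives 0.91f + 1.06(1 − f), where f is the lipid fraction. Setting this equal to a buffer density near 1.00 gives f = 0.4. Because volume scales with diameter cubed, a lone droplet must span about three quarters of the cell to lift it.

Buoyancy cannot be assumed for adipocytes differentiated in a dish. OP9 cells induced for six days, for example, can pellet along with their progenitors, although low lipid content has not been shown to be the reason.

Her cells, however, matured in the animal and came straight from its fat pads. A droplet spanning 95% of the width gives f = 0.95³, or about 0.86, and a density near 0.93 g/mL. Such cells rise readily while stromal cells sink.

She should use ordinary flotation. She can let the digest stand, draw off the liquid and sediment beneath the white layer, wash that layer gently in warm buffer, and start the uptake assay.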